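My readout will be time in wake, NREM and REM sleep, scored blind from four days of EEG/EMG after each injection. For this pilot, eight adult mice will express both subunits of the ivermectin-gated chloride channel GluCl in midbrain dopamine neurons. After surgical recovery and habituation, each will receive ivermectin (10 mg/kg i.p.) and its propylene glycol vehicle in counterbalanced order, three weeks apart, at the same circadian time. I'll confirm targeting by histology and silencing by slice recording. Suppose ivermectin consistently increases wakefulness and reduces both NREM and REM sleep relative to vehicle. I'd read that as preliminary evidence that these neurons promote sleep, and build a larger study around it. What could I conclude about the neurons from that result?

Let's see what has to hold for that reading. The extra wakefulness has to be real, the neurons have to be inhibited, and the inhibition has to be what causes the wakefulness.

Blind scoring, matched circadian time and the vehicle injection take care of scoring bias, time of day and solvent. Ivermectin lingers, but three weeks is a long washout, and a consistent effect in both orders would argue against carryover. Histology checks the targeting, and your slices will test whether opening a chloride conductance really suppresses firing in these cells.

That leaves the causal step, which rests on ivermectin acting only through GluCl. Calling the channel ivermectin-gated doesn't make the drug selective. It also acts on native GABA-A, glycine, nicotinic and P2X4 receptors. P-glycoprotein limits its entry into the brain, but your experiment depends on some getting in, and 10 mg/kg is a substantial dose. Peripheral effects could disturb sleep too.

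Could the direction of the effect rescue you? One might expect off-target GABA-A activity to sedate, making wakefulness look specific. But inhibition can produce arousal depending on which cells receive it, and discomfort alone could reduce both NREM and REM. So I can't dismiss it that way. And since all eight mice express GluCl, every time you silence the neurons you also expose the whole animal to the drug. A direct drug effect could be just as consistent, with perfect histology and slice results.

You could therefore conclude that ivermectin increases wakefulness in these mice, but not yet that the neurons promote sleep. Before building the larger study, put mice with matched surgery and a control construct lacking functional GluCl through the same crossover. Your reading earns its support if the ivermectin-minus-vehicle change is clearly larger in the GluCl mice than in those controls.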